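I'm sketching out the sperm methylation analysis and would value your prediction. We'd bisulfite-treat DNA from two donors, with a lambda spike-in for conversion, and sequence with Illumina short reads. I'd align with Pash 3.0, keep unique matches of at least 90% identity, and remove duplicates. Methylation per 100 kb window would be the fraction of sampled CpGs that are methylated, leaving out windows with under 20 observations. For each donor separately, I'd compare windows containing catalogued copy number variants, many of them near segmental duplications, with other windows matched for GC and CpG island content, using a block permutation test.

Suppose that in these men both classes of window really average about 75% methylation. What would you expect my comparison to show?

My first thought is that reads near segmental duplications often won't map uniquely, so could the variant windows look falsely undermethylated? They will lose coverage, but you're dividing by the CpGs actually sampled, so a missing read doesn't count as unmethylated. Bias would require the retained reads to differ substantially in methylation from the lost ones. With bisulfite-aware alignment, converted cytosines aren't penalised as mismatches, and any mapping advantage for methylated reads should be small and push upward.

That mostly leaves extra noise. At your minimum of 20 observations, the standard error is roughly ten percentage points if they're independent, and most 100 kb windows will have far more. Sparse windows will scatter in both directions, which averages out across the class. Conversion error is shared by both classes, your matching handles the main compositional differences, and block permutation allows for correlated neighbours.

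I'd expect both classes to come out near 75% in each donor, with a difference close to zero and no significant association beyond the usual chance rate.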